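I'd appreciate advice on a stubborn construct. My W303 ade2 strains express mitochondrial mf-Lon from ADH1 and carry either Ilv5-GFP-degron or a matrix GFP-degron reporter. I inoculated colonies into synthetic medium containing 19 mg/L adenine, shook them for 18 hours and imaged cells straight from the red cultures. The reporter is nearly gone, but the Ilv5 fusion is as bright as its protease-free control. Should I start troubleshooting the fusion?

Yes, go ahead. This protease gives false negatives in ade2 yeast when cells are collected while adenine is still plentiful, as in supplemented or exponential cultures. Yours grew for 18 hours on limited adenine and turned red, and the reporter's disappearance confirms that degradation was active. Your result therefore points to the construct.

Keep the culture conditions. Sequence the tagging junctions and degron, and verify that this particular strain carries an intact protease cassette. If both are correct, try another linker, since the degron may be inaccessible.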